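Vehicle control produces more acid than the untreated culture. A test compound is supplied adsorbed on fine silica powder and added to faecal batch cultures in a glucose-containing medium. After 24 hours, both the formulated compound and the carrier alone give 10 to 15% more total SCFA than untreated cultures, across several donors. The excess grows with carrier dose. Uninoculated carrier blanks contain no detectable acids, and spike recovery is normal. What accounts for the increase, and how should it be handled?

The silica particles themselves are most likely stimulating fermentation, perhaps by giving bacteria a surface to colonise. Non-nutritive particles can modestly raise SCFA even with ample glucose, more so when finer or more plentiful, though not in every system. The silica could also be shifting pH or adsorbing inhibitory metabolites. The blanks and spike recovery argue against contamination or an analytical artefact.

Use carrier alone as the control for the compound, with the same silica lot, particle size and mass at every compound dose and identical mixing. On that comparison, the compound has no evident effect on total SCFA so far. Keep untreated cultures to document the carrier effect.

To check the explanation, compare silica with fine and coarse glass beads at several masses and with medium preincubated with silica and then filtered, following pH and glucose. Wash the beads, as glass can leach alkali. Stimulation that grows with bead mass and fineness favours a surface effect, while stimulation by filtrate suggests altered medium chemistry. If the carrier obscures the response, reduce it or dose the compound in solution with a matched solvent control.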